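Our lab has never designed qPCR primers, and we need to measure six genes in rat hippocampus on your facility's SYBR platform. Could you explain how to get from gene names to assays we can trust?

Design two primer pairs per gene in NCBI Primer-BLAST, then keep whichever performs better on your own hippocampal cDNA. Allow about two weeks.

- Find each rat RefSeq mRNA in NCBI Gene, preferring NM_ accessions, and target exons shared by the relevant isoforms.
- Ask for 70 to 150 bp products and primers of 18 to 24 bases, with 40 to 60% GC and melting temperatures near 60°C. Span a junction or long intron, and check specificity against rat transcripts and genome. A cDNA-sized genomic hit suggests a retrocopy (a spliced mRNA reinserted as DNA). Put your primers' 3' ends on bases that differ from it, since any RNA it makes could add signal despite clean no-RT controls. Standard desalted oligos are fine.
- Include candidate references such as Hprt1, Ywhaz and Ppia, and keep the two most stable across your groups.
- Reverse transcribe 500 ng of DNase-treated RNA per sample, pool some cDNA, and run five fivefold dilutions in triplicate. Start with 300 nM primers and 40 cycles, annealing and extending at 60°C.
- Accept pairs with 90 to 110% efficiency, R² of at least 0.98, one melt peak and one correctly sized gel band. Water should be blank, and no-RT controls blank or at least five cycles later. Sequencing the product confirms its identity.

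If you see primer dimers, try 150 nM primers before redesigning. For scarce transcripts, use twofold dilutions so that the curve stays measurable. Predesigned assays are a good shortcut for stubborn genes, although they need the same validation.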